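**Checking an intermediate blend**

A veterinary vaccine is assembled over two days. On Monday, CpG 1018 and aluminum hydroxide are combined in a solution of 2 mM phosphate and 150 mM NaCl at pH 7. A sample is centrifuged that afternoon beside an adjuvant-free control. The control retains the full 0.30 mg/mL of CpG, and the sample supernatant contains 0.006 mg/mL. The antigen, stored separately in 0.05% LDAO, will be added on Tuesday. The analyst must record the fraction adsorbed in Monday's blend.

The standard calculation applies:

Bound fraction = 1 − supernatant concentration/control concentration.

Substitution gives 1 − 0.006/0.30 = 0.98. Provided the lower reading lies within the assay's quantifiable range, the analyst records 98% adsorption.

This reasoning can fail when free CpG shares a tube with LDAO. A concentration of 0.05% can take the oligonucleotide out of solution, probably as a precipitate, without clouding neutral saline. Samples and aluminum-free controls are both affected, and even negatively charged adjuvants may then seem to bind.

Here, the sample was taken before the antigen was added, so it never encountered the detergent. Full recovery in the control agrees with that history. The result also fits the surface chemistry, because aluminum hydroxide remains positive in low phosphate and attracts CpG strongly. Monday's value needs no correction.

Tuesday's product is a separate measurement. Prior adsorption appears to protect CpG, but evidence on LDAO is limited and varies between laboratories, so anyone testing the finished vaccine should check aluminum-free recovery with and without the detergent.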